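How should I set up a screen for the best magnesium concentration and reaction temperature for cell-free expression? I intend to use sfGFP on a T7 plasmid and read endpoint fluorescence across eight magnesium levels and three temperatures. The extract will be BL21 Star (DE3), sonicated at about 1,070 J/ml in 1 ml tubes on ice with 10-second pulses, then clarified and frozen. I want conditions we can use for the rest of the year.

Most people would go straight to the grid and try to tune away any low yield with magnesium. You would then be optimizing an underperforming extract, because 1,070 J/ml is too much sonication. The best magnesium level can vary between extract preparations, so settle the preparation first.

If you are committed to that energy, add run-off, even though BL21 Star protocols for T7 expression usually omit it. Put the clarified lysate at 37°C for 1 hour, recentrifuge at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. Yield goes up, though how close it comes to full recovery is an open question. A moderately sonicated batch tested alongside would tell you.

If you are free to change the energy, use about 540 J/ml and omit run-off. That generally gives high yields with less handling, and I would choose it for a year's supply.

Pool the finished extract, freeze single-use aliquots, and run your replicated magnesium and temperature grid on the same preparation you will use afterward.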